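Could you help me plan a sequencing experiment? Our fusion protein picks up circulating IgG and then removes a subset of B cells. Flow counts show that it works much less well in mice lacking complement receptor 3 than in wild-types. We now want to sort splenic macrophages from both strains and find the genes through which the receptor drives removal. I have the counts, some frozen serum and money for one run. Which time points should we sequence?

First establish that the receptor is needed. Your knockouts may carry different antibodies and form poorer complexes with your protein. Equal total IgG cannot exclude this, because subclass matters.

Give both strains one batch of polyclonal IgG before challenge, including vehicle controls. Avoid monoclonals, which risk fatal reactions. For each strain, calculate depletion as 1 − (treated target recovery / mean vehicle recovery), then estimate the gap with a confidence interval. If it persists, sequencing becomes worthwhile. If it closes, the receptor is dispensable under those conditions, and your run needs a different question.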